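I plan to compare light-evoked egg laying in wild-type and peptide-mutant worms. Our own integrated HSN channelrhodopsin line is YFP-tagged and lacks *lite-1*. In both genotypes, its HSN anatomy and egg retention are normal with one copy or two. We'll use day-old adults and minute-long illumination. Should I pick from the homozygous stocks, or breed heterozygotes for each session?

You are relying on an engineered background to be neutral, and such stocks can carry traits that get credited to the gene under study. A routine fission yeast stock, for instance, can harbor an antidote gene that makes a spore-killing gene seem inactive.

The corresponding danger in HSN work comes from *wzIs30*. That transgene disturbs the neurons' development in some homozygotes, and a more vulnerable mutant could then appear to signal poorly. People therefore assay it in heterozygotes.

That error requires the second copy to harm the neurons. Yours is a different insertion, with normal anatomy and retention at both doses, in the mutant too. Pick from the homozygous stocks. Put late L4s on retinal for 24 hours, with no-retinal controls alongside, and count eggs from about twenty animals per group.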